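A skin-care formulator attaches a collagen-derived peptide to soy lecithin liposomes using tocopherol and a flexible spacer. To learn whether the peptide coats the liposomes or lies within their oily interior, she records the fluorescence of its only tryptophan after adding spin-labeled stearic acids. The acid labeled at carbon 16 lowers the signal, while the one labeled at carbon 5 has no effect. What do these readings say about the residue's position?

Most people would assign the tryptophan to the depth of carbon 16. To see why that fails, consider how the signal arises.

Quenching requires a close encounter. Its strength therefore scales roughly with the overlap ∫p(z)q(z)dz, where p and q are the distributions of tryptophan and quencher over depth z. Reading depth from a carbon number assumes that q is narrow. But 16-doxyl ranges widely and can bend back, or snorkel, to the interface, so overlap can occur 1–2 nm above its nominal position. A buried residue would usually overlap with 5-doxyl too. These readings thus determine no depth, and we need other observables.

First, a quencher dissolved in water should meet a buried residue only rarely. Titrate acrylamide into samples with and without liposomes, exciting at 290 nm. Fit I₀/I = 1 + Ksv[Q], where I₀ and I are the intensities without and with acrylamide at concentration [Q]. Burial should collapse Ksv, whereas a surface residue may keep about 60–100%. Run untagged peptide too, since Ksv can fall by about a third without binding.

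Second, tryptophan emission follows polarity. Nonpolar surroundings usually brighten it and shift it blue. Emission near 350 nm, steady intensity or a red shift on adding liposomes favors exposure. A red shift is possible because anchoring can uncover residues shielded in aggregates.

Third, unbound peptide would pass both tests, so binding needs its own measurement. Titrate peptide into di-8-ANEPPS-labeled liposomes and record the 455/525 nm excitation ratio R at 670 nm emission. Fit R/R₀ = 1 + A[P]/(Kd + [P]), with peptide-free ratio R₀, peptide concentration [P], limiting fractional change A and apparent dissociation constant Kd.

Binding plus accessibility implies an inserted anchor with tryptophan at or just above the headgroups. Burial requires both strong protection and matching spectra.

Support comes from one peptide family in POPC, and snorkeling is an inference that leaves the absent 5-doxyl response partly unexplained. Verify that both probes enter the lecithin.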